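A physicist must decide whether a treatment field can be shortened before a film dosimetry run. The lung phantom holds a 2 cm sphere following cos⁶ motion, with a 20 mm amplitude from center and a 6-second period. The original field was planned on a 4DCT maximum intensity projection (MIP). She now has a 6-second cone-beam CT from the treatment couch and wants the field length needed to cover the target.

Field length depends on the true envelope, so first derive how much of it the image shows.

A sphere of diameter d has volume V = πd³/6. Traveling twice the amplitude A adds a cylinder, giving V + πd²A/2 over a length d + 2A. Here that is 16.8 cc over 60 mm.

Displacement from exhale is 2A cos⁶(πt/T), for period T. The sphere therefore spends nearly 60% of its time in the first quarter of its travel. A MIP keeps each voxel's brightest phase, whereas cone-beam reconstruction combines all projection angles. In one breath, few angles see inhale, which becomes a smear below a −600 HU contour threshold.

The resulting loss is abrupt. For this diameter, expect a complete envelope through 10 mm amplitude, but only about 1.2V from 15 mm. These limits are empirical and may shift with target size or scanner.

Her contour will thus be roughly 5 cc, a third of the MIP, and a field fitted to it would miss inhale. She should keep 60 mm plus her usual margins and verify the envelope with a 60-second scan.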